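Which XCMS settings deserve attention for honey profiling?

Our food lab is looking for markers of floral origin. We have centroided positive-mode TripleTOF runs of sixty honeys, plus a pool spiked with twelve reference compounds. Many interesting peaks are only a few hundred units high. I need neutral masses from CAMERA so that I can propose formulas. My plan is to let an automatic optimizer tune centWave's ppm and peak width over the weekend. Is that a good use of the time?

Set `prefilter = c(0, 0)` first. The default keeps only traces with three scans at 100 or above. A protonated marker a few hundred high passes, but most of its adducts and fragments probably will not. You would get a convincing peak table full of solitary ions, from which CAMERA cannot calculate masses. Optimizing ppm and width leaves that loss untouched.

For the other settings, begin with `ppm = 15`, `snthresh = 6`, `mzdiff = 0.01`, `noise = 0` and `peakwidth = c(5, 20)`, adapted to your column. The run will take longer, and the feature count may more than double.

Spend your time on the spiked pool. Write down each reference compound's co-eluting ions from the raw spectra, including those of early eluters, and tighten the thresholds only while those ions survive. Use `groupFWHM`, and loosen or skip `groupCorr` if it separates known partners. Then count correct masses, keeping unannotated features as possible [M+H]+.

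Support for this comes from few sample types, so process the pool with the default prefilter too and compare.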